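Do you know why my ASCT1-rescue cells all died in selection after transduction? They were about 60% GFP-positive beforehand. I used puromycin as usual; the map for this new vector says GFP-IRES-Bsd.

You used the wrong antibiotic for this vector. Bsd confers resistance to blasticidin, so puromycin killed the transduced cells along with the rest. Your 60% GFP shows that the transduction itself worked well.

If you kept any unselected cells, use those. Otherwise, transduce again as before and start blasticidin S after 48 to 72 hours. Most human lines need 5 to 10 µg/mL, but run a kill curve from about 1 to 20 µg/mL on the untransduced knockout cells and take the lowest dose that clears them in seven to ten days. Blasticidin is slower than puromycin, so don't worry if little has happened by day three. Refresh it every two or three days, and keep the cells subconfluent.

Include an untransduced well under selection, and hold back a drug-free well of transduced cells as insurance. Also check that the knockout line doesn't already carry blasticidin resistance, as it would if it was made with lentiCas9-Blast. In that case, sort for GFP instead, which is also the faster route if you have a sorter available.

Resistance expressed after an IRES can be fairly weak, so lower the dose if green cells start dying too. Once the control well is dead, check that nearly all the survivors are GFP-positive, confirm ASCT1 expression and freeze some early vials.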